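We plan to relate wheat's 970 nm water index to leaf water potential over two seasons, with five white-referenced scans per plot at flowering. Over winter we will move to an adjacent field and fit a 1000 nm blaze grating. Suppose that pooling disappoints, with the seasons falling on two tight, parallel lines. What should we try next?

Each tight line comes from a single measuring setup, and scatter within a setup omits whatever that setup contributes. Brain imagers meet this with randomly initialised denoising: resampling participants from one run hides how far a rerun would move the result.

Your grating is likewise constant within each season. It could displace a line either way, and you might credit the field or weather.

A grating change can offset this index even after white referencing, so keep access to the old configuration and arrange an overlap before upgrading. Measure the same wet and dry plots simultaneously with both, matching height, view, panel and smoothing. Add the mean old-minus-new difference to the new values, or use Deming regression if the differences trend. Check that corrected differences center on zero in held-out plots, then try pooling again.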